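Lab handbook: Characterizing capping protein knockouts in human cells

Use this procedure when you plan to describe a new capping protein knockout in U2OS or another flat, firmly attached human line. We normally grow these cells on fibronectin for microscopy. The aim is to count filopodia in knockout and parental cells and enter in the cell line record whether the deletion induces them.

1. Plate both genotypes on bare glass as well as on fibronectin (20 µg/mL, one hour). This is the essential step. In mouse NIH 3T3 fibroblasts, fibronectin masks the knockout's filopodia: the cells build surplus stress fibers and focal adhesions on it, although they make many filopodia on glass or poly-L-lysine. Firmly attached human lines may share this behavior, so our usual coating cannot support a negative entry by itself.

2. Keep serum and time since plating the same in all four groups. Both influence spreading and would otherwise confuse the comparison.

3. Pipette washes and fixative slowly down the wall of the well. NIH 3T3 knockouts adhere poorly to the less adhesive surfaces, and you should handle yours as though they will too.

4. Stain with phalloidin and count filopodia per cell. On each surface, subtract the parental mean from the knockout mean. A separate parental control is needed for each because the surface can affect normal cells as well.

5. Film living cells and check that the projections lengthen away from the body. Weakly attached cells can trail retraction fibers, which are easily miscounted in still images.

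6. Compare the two differences. A bigger knockout excess on glass demonstrates masking, though it says nothing about why it occurs, so continue with both surfaces. A clear excess of about the same size on both means that fibronectin is adequate for this line.

7. If neither surface gives an excess, repeat with poly-L-lysine. Glass gathers matrix proteins during culture, so the phenotype could still be hidden.

8. Complete the record. Enter a clear excess on any one surface as a positive and name the surface, since masking cannot produce a false positive. Enter a negative only after step 7, and word it as "no excess filopodia on fibronectin, glass or poly-L-lysine."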